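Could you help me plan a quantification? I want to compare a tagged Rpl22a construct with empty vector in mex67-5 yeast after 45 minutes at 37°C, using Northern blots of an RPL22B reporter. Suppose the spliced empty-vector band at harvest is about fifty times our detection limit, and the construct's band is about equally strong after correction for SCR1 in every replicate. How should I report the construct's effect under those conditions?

A blot can reveal repression only when the control has signal to lose. Blocking export can strip away that signal for RPL22B, which is when an RRP6 deletion helps. Because labs get different results, you check the shifted empty-vector lane, and yours would pass easily. At fifty times the limit, even a tenfold drop would be measurable. Keep RRP6 and calculate 1 − (construct/control) from the corrected spliced bands. With the readings you describe, report that the construct gives no appreciable repression at that time point.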